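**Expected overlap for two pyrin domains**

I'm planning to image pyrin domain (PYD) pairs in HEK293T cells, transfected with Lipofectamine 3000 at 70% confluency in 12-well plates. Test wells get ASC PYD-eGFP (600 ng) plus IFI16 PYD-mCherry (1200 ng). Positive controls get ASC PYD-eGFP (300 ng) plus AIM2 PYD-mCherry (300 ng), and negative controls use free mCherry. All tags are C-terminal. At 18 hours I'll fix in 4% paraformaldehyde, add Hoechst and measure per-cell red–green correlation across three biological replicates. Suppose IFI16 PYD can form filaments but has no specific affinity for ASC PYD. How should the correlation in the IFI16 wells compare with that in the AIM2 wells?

I start from how these domains assemble. AIM2 PYD filaments nucleate ASC PYD, so red and green should concentrate in shared structures. Without that affinity, IFI16 PYD and ASC PYD should each polymerize separately.

Could the fourfold higher IFI16 plasmid dose erase the difference? It should encourage IFI16 self-assembly, but filament growth depends on matching interfaces, so more protein mainly makes more IFI16 filaments. To mimic AIM2, nonspecific aggregation would have to place most of the bright red and green signal together. That might happen in a few overloaded cells, but it is unlikely to dominate at 18 hours, and eGFP and mCherry have no appreciable affinity for each other.

I also wonder about incidental overlap. Filaments sharing a small cytoplasm will sometimes cross, and both may avoid the nucleus, giving some positive correlation. Crossings contribute far less than matching intensity along entire structures, though.

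I expect clearly lower correlation in the IFI16 wells than in the AIM2 wells, with largely separate red and green filaments. The values should lie nearer the free mCherry control, although they need not equal it or reach zero.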